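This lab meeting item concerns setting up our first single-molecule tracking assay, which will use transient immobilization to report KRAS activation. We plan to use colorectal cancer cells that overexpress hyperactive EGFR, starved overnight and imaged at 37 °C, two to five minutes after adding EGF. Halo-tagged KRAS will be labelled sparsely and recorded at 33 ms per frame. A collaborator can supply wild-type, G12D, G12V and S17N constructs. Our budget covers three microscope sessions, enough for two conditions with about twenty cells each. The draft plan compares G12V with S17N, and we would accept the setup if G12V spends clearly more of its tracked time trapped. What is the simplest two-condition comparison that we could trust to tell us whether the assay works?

We need two conditions that differ in KRAS activation without introducing another reason for trapping. G12V against S17N looks ideal, since one is largely GTP-bound and the other engages effectors poorly, but the microscope only tells us that a molecule has stopped.

Could bleaching or the 33 ms frames mislead us? They limit which pauses we see, but apply to both conditions, and whether they leave enough signal is part of what we are testing. Sparse labelling should take care of most tracking mix-ups.

S17N is harder to dismiss. It is dominant negative because it binds nucleotide poorly and holds on to exchange factors such as SOS. We would be imaging just when abundant, stimulated EGFR recruits SOS to the membrane, so S17N could be trapped at receptor complexes while inactive, though labs have reported mixed results on such trapping. If both mutants paused, we might reject a working assay with our sessions spent. Substituting G12D would leave that problem untouched, and omitting EGF might not cure it with this receptor.

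What about G12V against wild type? After EGF, both should be active. Without EGF the contrast is better, but we would be comparing separate transfections and assuming that GTP loading produces trapping without receptor stimulation.

That leaves wild type with and without EGF, which keeps the construct constant and tests the response we want to measure. Its weakness is that hyperactive EGFR may keep KRAS active despite starvation, but we can check that without microscope time.

So let's compare starved wild-type cells given vehicle or EGF, imaged at two to five minutes, with about twenty cells each. Beforehand, we should confirm by RAS-GTP pull-down that EGF clearly activates the tagged protein. We should also run both conditions in every session, calculating the trapped fraction per cell. We expect more trapping with EGF, and can be fairly confident in that test if the pull-down shows a clear rise, although the size of the effect remains uncertain.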